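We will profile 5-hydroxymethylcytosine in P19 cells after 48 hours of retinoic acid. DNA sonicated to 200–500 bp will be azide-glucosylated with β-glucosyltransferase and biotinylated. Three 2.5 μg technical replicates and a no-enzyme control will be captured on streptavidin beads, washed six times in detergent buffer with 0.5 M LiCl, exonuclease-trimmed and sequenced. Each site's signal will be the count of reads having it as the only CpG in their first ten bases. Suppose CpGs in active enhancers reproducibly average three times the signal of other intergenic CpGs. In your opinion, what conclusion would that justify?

Following one hydroxymethylcytosine through, I see it acquire glucose and biotin, hold its fragment on a bead, and stop the exonuclease nearby. More modified copies should give more reads. Biotin–streptavidin withstands these washes, so I expect little selective loss there.

Could untagged enhancer DNA stick preferentially? It would have to supply much of the signal after six stringent washes, which is unlikely and would show in the no-enzyme control.

Trimming and counting lose more. An upstream tag hides later ones on the same strand, and reads with two CpGs in their first ten bases are discarded. To manufacture the result, those losses would have to be about threefold more severe outside enhancers. Yet ordinary intergenic CpGs are mostly sparse, and enhancers are, if anything, likelier to contain neighbouring modified sites. I would expect these effects to shrink the contrast.

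I would conclude that assayable CpGs in active enhancers carry more hydroxymethylcytosine on average than other intergenic CpGs in these treated cells, and report a threefold enrichment in signal. That is a relative measure, which gives neither the percentage of copies modified nor evidence that retinoic acid caused the enrichment.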